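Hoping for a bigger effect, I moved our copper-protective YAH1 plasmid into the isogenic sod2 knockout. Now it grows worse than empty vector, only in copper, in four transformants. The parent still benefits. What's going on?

This is very likely a real genetic interaction: protection by Yah1 depends on antioxidant defenses, and without matrix superoxide dismutase the extra protein becomes a liability in copper. Four transformants make a clonal accident unlikely, although they would share any defect in the host. The mechanism isn't settled, and I'd consider four explanations, in this order.

- Copper strips iron from Yah1's cluster, so more Yah1 probably means more loose iron. The parent copes, but the knockout's excess superoxide damages more clusters and fuels Fenton chemistry.
- Excess reduced ferredoxin may leak electrons to oxygen or promote copper redox cycling. The parent clears the superoxide and keeps the benefit, while the knockout loses Fe-S clusters to both stresses. Lower expression or less oxygen should relieve this.
- The extra Yah1 may overload Fe-S assembly. It needs a cluster itself and is a copper target, so it could drain a supply already strained by superoxide. Lower expression should help here too.
- The knockout stock may carry a suppressor or have become petite. Check growth on glycerol, and use a fresh deletion if in doubt.

First, put SOD2 back on a centromeric plasmid. Compare the parent, knockout and complemented knockout, each with YAH1 or empty vector, across five or six copper concentrations including zero. Use fresh transformants, alternate them among the inner wells, and compare at doses that inhibit each vector control similarly, since the same dose may hit the knockout much harder. If SOD2 restores protection, the interaction is real. If it doesn't, remake the knockout.

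Next, measure aconitase activity after a few hours in copper, with malate dehydrogenase as a control lacking a cluster, and blot for Yah1 to check that expression is comparable. Under any of the first three explanations, I'd expect YAH1 to preserve aconitase in the parent and lower it in the knockout.

To separate those, try a Yah1 cysteine mutant that cannot bind its cluster and an unrelated mitochondrial protein with a labile Fe-S cluster. Harm from the unrelated protein favors iron release or cluster demand, and relief by mild iron chelation points to release. Harm only from functional Yah1 favors electron leakage. If the mutant is equally harmful, suspect a general import or folding burden.

For a bigger protective effect, I'd return to the parent and titrate YAH1 expression against copper dose. BY4741 is a good host because its Hap1 defect mildly weakens mitochondria, whereas protection can vanish in W303 or with HAP1 restored. In those hosts, test a partial loss-of-function yah1 allele for copper sensitivity instead.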